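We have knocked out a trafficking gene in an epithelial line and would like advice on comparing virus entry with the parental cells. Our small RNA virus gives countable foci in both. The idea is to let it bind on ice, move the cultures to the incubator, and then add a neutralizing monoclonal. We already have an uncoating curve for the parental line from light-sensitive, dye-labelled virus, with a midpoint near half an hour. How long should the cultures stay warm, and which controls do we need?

Most people would treat that half hour as a ceiling, because a particle must enter before it uncoats. However, the order of those events does not limit when infection becomes resistant to an antibody. Astrovirus can need one to two hours for half-escape, depending on the reagent, while releasing half its genomes in under an hour. Metapneumovirus can be mostly beyond antiserum in about ten minutes. A guess could therefore leave your parental wells nearly empty, or let both lines finish before you look.

Begin by writing down the monoclonal's concentration and the length and temperature of exposure. These are part of the measurement, and altering one calls for a new curve.

Next, give antibody to cultures straight off the ice. They should develop virtually no foci. Otherwise, improve the neutralization or the cold handling before continuing.

Then take parental cells through 5, 10, 20, 30, 60, 120, 180 and 240 minutes of warming, pairing every antibody well with a mock-treated well. Divide the antibody count by the mock count. Add shorter intervals if the first ratio is already above 0.5, and longer ones if the curve has not levelled. Read off the crossing at 0.5 between the two neighboring samples. Should calibration be out of reach, the best substitute is an escape time for your own virus with the most similar antibody.

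Now warm both lines for that interval and stop them identically. Give the knockout its own mock-treated denominator, so that poorer binding or replication is not mistaken for delay. A reduced ratio points to slower entry.

Finally, collect full curves in both lines and see whether your dye assay shows a similar fold delay. Ratios can agree even when absolute times differ. The gap between the two assays does not time any intermediate step, and measuring internalization itself needs a surface inactivation treatment that uses no antibody.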